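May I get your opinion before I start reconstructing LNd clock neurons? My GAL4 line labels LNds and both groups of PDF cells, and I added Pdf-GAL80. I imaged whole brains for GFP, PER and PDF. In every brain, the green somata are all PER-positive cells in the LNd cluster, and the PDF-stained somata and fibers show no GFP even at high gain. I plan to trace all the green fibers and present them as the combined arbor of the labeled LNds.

Your plan is sound, and you can start with the stacks you have.

The risk with GAL80 comes when someone takes a group to be silent simply because it expresses the gene whose promoter drives the repressor. An entire group can stay labeled, and its branches then end up in the target's reconstruction. In that case, you would identify the unwanted arbors first, assign the remainder provisionally, and confirm it with a cleaner line.

You have observed the silencing, however. Both PDF groups are identified by their counterstain and lack your reporter in the very brains you will trace, and all the labeled somata are LNds. That leaves no other cell type's fibers to subtract.

Begin at the LNd somata and follow the neurites through consecutive optical sections, marking branch points and endings. Record the regions they reach and compare the reconstructions across brains. Present the result as the combined arbor of the LNds labeled by this driver, and include a GFP and PDF panel so readers can see the specificity.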